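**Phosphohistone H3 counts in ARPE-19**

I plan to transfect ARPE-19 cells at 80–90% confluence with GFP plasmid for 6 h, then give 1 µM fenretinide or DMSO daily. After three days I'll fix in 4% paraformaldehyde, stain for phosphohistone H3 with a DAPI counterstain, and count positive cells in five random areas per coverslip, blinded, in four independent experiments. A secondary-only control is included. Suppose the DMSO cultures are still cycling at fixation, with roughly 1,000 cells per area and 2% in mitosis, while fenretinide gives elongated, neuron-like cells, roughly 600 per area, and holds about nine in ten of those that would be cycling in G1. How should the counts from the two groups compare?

The expected counts follow from cell number and mitotic fraction, since strong phosphohistone H3 staining marks mitotic chromatin and is essentially absent in G1. With DMSO, 2% of 1,000 cells gives about 20 positives per area, or 100 per coverslip. If fenretinide holds nine in ten cycling cells in G1 and the rest cycle normally, the mitotic fraction falls to about 0.2%. Among 600 cells, that gives roughly 1.2 positives per area, or six per coverslip.

One concern is that the treated cultures could show few mitoses merely because fewer cells remain. However, 600 cells with an unchanged mitotic fraction would still give 12 positives per area. For cell number alone to explain about one positive, density would have to fall to around 60 cells per area, ten times below that stated. Five areas contain about 3,000 treated cells, and four experiments supply about 12,000, so around 24 positives are expected, against 240 without arrest. Those outcomes are easily distinguished, and dividing by the DAPI count removes the density difference.

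Another concern is that ARPE-19 cells starting at 80–90% confluence could become contact-inhibited, leaving little division for the drug to suppress. That would matter if the control index approached a few tenths of a percent, but the controls here are still cycling at 2%.

The fenretinide cultures should therefore show far fewer positive cells, roughly one per area against 20, or six per coverslip against 100. About three in ten treated areas will contain none by chance. The raw difference is about seventeenfold, while the mitotic index, which is the better figure to report, falls about tenfold, from 2% to 0.2%. This would reflect a real, strong reduction in proliferation, although the stain alone would not identify G1 as the point of arrest.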